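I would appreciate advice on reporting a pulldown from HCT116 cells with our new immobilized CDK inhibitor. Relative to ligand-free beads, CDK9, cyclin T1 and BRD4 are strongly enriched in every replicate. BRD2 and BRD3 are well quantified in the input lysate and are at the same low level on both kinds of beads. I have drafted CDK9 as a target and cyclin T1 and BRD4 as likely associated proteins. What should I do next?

Keep your draft. I would call BET proteins putative direct binders, even with CDK9 present and no obvious acetyl-lysine mimic, if BRD2, BRD3 and BRD4 were enriched together, as happens with VI16743 and various other kinase ligands. Your BRD2 and BRD3 were available in the lysate and were not enriched. You recovered only the family member whose C-terminal motif recruits CDK9-cyclin T, along with that complex, so indirect capture fits well. Proceed with routine validation by titrating a selective CDK9 inhibitor and checking that BRD4 and cyclin T1 leave with the kinase.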